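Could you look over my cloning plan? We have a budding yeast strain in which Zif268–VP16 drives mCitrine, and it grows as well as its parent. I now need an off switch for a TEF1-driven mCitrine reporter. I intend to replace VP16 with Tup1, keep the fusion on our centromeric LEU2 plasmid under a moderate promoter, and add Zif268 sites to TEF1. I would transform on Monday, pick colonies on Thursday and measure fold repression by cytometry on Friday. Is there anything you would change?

Change the DNA-binding domain to TetR, or you may have nothing to pick on Thursday. Zif268–Tup1 can stall colony growth for over a week, even at moderate expression from a centromeric plasmid. Your healthy activator is no reassurance. A nine-base site occurs by chance dozens of times in yeast, and silencing one essential gene could halt growth. TetR's operator spans 19 bases, and its Tup1 fusion allows normal colonies.

1. Fuse TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order.
2. Express the fusion from the HAC1 promoter.
3. Insert four tet operators into TEF1. Use this modified reporter without repressor as your baseline, because insertions can alter expression.
4. Confirm growth in your final strain, then inspect single-cell fluorescence. Expect roughly hundredfold repression, with about a tenth of cells remaining brighter.
5. Check that 50 µM tetracycline restores expression throughout the population.

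The growth evidence is limited, and the off-target explanation is inferred. If you still want Zif268, plate both versions together before booking the cytometer.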